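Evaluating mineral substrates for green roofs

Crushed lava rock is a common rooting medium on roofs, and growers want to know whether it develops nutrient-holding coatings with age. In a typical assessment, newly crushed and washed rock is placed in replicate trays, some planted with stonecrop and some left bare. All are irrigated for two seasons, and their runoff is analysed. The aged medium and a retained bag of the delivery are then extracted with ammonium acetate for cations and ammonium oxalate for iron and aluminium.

The telling detail is that the rock was newly crushed. In mature soil, secondary phases usually dominate these extracts. Here, primary material contributes too, and its contribution falls with leaching. The bagged sample can therefore yield more than the aged medium despite washing, and subtracting it can hide coatings that really formed.

Extract all samples alike, and multiply blank-corrected molarity by extract volume in litres and by the ratio of the medium's dry mass per tray to subsample dry mass. Present the delivered and aged amounts as acetate-extractable and oxalate-extractable moles. Their difference is only a net change in extractability. Judge the relative effect of planting against bare trays irrigated equally long. Separately, estimate minimum element release as runoff export minus inputs plus plant uptake.

Reactive fines and broken surfaces are the presumed source of the fading background, but direct evidence is lacking. An early flush of solutes in the runoff is consistent with it. Claim coatings only when microscopy and extract element ratios distinguish them from the parent rock. Otherwise, aged pools merely set upper bounds on extractable coatings.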